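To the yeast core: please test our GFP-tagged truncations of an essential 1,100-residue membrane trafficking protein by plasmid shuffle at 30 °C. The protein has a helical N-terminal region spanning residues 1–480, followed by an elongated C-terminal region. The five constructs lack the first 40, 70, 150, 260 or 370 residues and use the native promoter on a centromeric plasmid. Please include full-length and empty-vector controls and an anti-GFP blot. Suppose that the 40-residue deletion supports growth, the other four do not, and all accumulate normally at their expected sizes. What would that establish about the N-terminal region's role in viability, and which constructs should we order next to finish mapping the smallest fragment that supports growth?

Each truncation starts out in a cell that still carries the wild-type plasmid, and is tested only when counterselection removes that cover. Full-length and empty-vector controls tell me whether the tag is tolerated and the shuffle works. Normal accumulation at the expected sizes makes poor expression or gross degradation unlikely, and the native promoter on a centromeric plasmid limits concern about overexpression.

But the blot sees denatured protein. It cannot tell me whether that protein folded, reached its membrane or became trapped with the wrong partner. All four failing constructs start inside the helical region, leaving about 410, 330, 220 or 110 residues of it. Cutting into packed helices can leave an exposed remnant that aggregates or obstructs an otherwise functional C-terminal region, without lowering abundance. The four failures could therefore share one cause, and none tests what happens when the region is absent altogether.

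It is tempting to put the boundary between residues 41 and 70 and order finer deletions there. That assumes that once a deletion kills, every longer deletion must also kill, which need not hold across a structural unit. The region may well be essential, but I might merely be mapping where it breaks. A fragment starting at 481 removes the remnant, and its growth would show directly that the region is dispensable. Its failure would support a requirement without proving one. The other end is also unexplored, and residue 41 gives me a start already known to work.

I would conclude only that residues 1–40 are dispensable at 30 °C; the helical region's essentiality remains unproven, because partial remnants risk disabling the protein. I will order 481–1100, plus 41–950, 41–800, 41–640 and 41–480 to map the other end, using the same vector and controls. I am confident the clean deletion is needed, but unsure whether it will grow.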